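Splice-blocking morpholinos are meant to make cells skip a chosen piece of RNA. I read that in mature lab-grown retina their effect can grow for weeks, possibly in part because entry is slow. Harvesting within days, as for flat cultures, undersells them.

Toads offered clean or pesticide-treated ground can likewise seem indifferent for an hour, yet show clear avoidance over a day. I see no common mechanism, only that in both cases the observer quits before the response arrives.

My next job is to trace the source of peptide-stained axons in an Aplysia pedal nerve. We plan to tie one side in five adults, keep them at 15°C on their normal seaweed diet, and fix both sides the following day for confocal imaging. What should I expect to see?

I too would be looking once, at a time that only a rapid response could meet. Fast transport supplies my timetable as flat cultures do for the retina. I suspect I'll see two ordinary nerves and be tempted to dismiss the technique.

The esophageal nerve at this temperature needs three days, showing no change at one and erratic results at two. What appears then is something my reading couldn't have predicted: the disconnected stretch loses staining, and the other needn't gain any. My nerve may differ, so I'll start at 72 hours and add a later group if animals allow. I'll check each stretch for dimming against the intact side, and record unchanged staining as inconclusive.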